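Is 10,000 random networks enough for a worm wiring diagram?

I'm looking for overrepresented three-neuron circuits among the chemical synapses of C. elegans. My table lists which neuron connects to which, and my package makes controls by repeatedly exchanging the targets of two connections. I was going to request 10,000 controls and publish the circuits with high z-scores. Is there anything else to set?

Most people do just that, taking z-scores from one big run, but it treats the controls as independent when each is an edited copy of the previous one. The sampler can get stuck in one neighborhood, shrinking the standard deviation and inflating z. Even with 10,000, a circuit can look marginal once and overwhelming next time.

So the setting to change is the seed. Use at least four, export the per-network counts, and see whether the distributions, their centers and widths, and your list of hits hold up. One stuck run can look perfectly healthy alone. If things move, raise the exchanges before and between samples and retry. Mark anything that keeps moving as unresolved. Agreement is reassuring, though it doesn't prove uniform sampling.

Look in the manual for "concentration," too. That means a circuit's fraction of all connected triples, and it can be high even when the count is low. Decide beforehand which you mean.

For publication, use p = (controls at least as high as observed + 1)/(all controls + 1), with a Bonferroni correction across circuits.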